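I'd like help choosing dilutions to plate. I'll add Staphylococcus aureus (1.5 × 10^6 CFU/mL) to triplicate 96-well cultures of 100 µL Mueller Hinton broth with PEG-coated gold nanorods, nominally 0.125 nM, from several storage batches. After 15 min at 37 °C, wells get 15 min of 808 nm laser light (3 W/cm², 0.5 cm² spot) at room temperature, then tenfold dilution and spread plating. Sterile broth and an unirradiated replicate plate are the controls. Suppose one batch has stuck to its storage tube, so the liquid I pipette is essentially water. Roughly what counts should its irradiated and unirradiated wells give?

If this experiment misled you despite clean controls, the step to suspect would be the irradiation itself. Sterile broth checks contamination and the unirradiated plate checks dark toxicity, but neither shows what the laser does without nanorods. Any such killing would be credited to the particles and would make an empty batch look active.

Heating is the obvious route, but water absorbs only about 2% of 808 nm light per centimetre, and your liquid is about 3 mm deep. With roughly 1 W entering the well, it absorbs around 6 mW, or 5 J over 15 minutes. That would warm 100 µL by about 13 °C with no heat loss at all. Since heat escapes continuously into the plate and air, a few degrees is more realistic, even allowing for some absorption by the broth and clear plastic. On a plate cooling towards room temperature, that falls well short of the roughly 50 °C needed to start appreciable killing.

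Direct light damage is also unlikely to matter. The dose is large, at 2,700 J/cm², but S. aureus absorbs very weakly at this wavelength and you have added no photosensitiser. Growth should be modest too, since 30 minutes allows about one doubling at most, and probably much less.

I would therefore expect both the irradiated and unirradiated wells from that batch to give about 1.5 × 10^6 CFU/mL, perhaps rising to 2–3 × 10^6. This assumes your stated density is the final one in the well, so scale down if it describes the inoculum before mixing. Spreading 100 µL of the 10^-3 dilution should give roughly 150 colonies, possibly up to 300, and 10^-4 should give 15–30. Plate 10^-2 through 10^-4 for these wells, and extend down to undiluted samples for irradiated batches that may still be active.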